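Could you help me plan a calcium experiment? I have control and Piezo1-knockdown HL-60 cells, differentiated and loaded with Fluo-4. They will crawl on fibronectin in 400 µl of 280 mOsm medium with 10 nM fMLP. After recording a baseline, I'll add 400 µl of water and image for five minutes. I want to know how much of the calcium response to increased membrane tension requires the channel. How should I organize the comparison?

First establish that your stimulus raises tension. Your addition gives 140 mOsm, at which adherent, fMLP-stimulated HL-60 cells stay polarized and show no detectable increase in tether force. Matching calcium traces could then lead you to dismiss a channel that you had barely challenged. At 70 mOsm, polarity is lost and force climbs by about half. Labs disagree on this dose response, so measure it in both lines.

1. Coat an atomic force microscope cantilever in 2.5 mg/ml concanavalin A for an hour. Hold the cells on fibronectin at 30°C in RPMI with 2% FBS and 10 nM fMLP.
2. Approach at 1 µm/s, touch at 100 pN for 5–10 seconds, withdraw 10 µm at 10 µm/s, and hold. Record the force step when the tether breaks, accepting only single tethers that break within 15 seconds.
3. After baseline pulls, give separate 400 µl dishes 400 µl of water for 140 mOsm, 1,200 µl for 70 mOsm, or isotonic medium. Keep fMLP and extracellular calcium constant.
4. Pull from the same cells immediately and at five minutes.
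5. Calculate apparent tension from force F as T = F²/(8π²B), taking bending rigidity B as constant at 2.7 × 10⁻¹⁹ J. Compare the lines before dilution too, since unequal starting tensions can converge at 70 mOsm.

If 140 mOsm raises force relative to the isotonic addition, keep your plan. If only 70 does, work through the doses between them and choose the gentlest effective one. If neither does, troubleshoot the assay and try stretch. Without access to force measurements, choose 70.

Record calcium in both lines at the chosen dose. Because dilution alters more than tension, repeat the comparison with a 40% radial stretch on fibronectin-coated PDMS, against cells plated on pre-stretched PDMS. Attribute to the channel the part of the response that knockdown removes under both stimuli.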